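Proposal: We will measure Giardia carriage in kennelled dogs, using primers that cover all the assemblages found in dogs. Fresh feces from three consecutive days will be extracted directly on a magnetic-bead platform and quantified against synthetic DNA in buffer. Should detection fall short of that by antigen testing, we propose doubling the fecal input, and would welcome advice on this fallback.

Review: Missed genotypes would be the obvious concern, but the primer coverage answers it.

I am more interested in the passage from crude material to an enzyme reaction calibrated under clean conditions. Substances native to a sample can slow such reactions, and increasing the input increases them too. Protease digestion of blood plasma illustrates this: small solutes, possibly salts, depress cleavage, especially at high loading, and dialysing them out beforehand relieves it.

Here the vulnerable enzyme is the polymerase, and the suspects are fecal compounds that survive the beads. Loads would read low and light carriers would be missed, perhaps more often under the fallback.

In cats, direct extraction can inhibit nearly every PCR, and a solvent prewash shortens the delay by three to four cycles. I cannot promise this for dogs, so I request a paired pilot that includes known positives. Mix 100 mg of feces with 1 mL of 2:1 chloroform:methanol, in resistant tubes under a hood. Centrifuge, retain all solids, dry for ten minutes at 40°C and extract.

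Spike reactions from both preparations with control DNA, counting over one cycle's delay against water as inhibition. The spike cannot show DNA lost in washing, so adopt the wash only if that delay falls and the positives amplify at least as early.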